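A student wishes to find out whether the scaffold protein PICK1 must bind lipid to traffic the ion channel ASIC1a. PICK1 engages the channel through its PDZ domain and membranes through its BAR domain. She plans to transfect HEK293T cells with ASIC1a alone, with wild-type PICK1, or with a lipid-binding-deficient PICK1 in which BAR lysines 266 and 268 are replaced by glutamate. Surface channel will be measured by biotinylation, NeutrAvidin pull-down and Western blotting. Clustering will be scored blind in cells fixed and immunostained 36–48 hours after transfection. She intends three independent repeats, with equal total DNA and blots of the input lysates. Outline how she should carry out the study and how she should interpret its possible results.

Let's follow ASIC1a from synthesis, balancing DNA with empty vector. The channel can stay inside, reach the surface or be degraded, so we blot inputs for both channel and PICK1.

Next it meets PICK1. Could the mutations break that contact? They alter the BAR domain's membrane-binding surface, well away from the PDZ pocket, so substantial loss is unlikely. Co-immunoprecipitation can confirm binding.

At the surface, we label intact cells on ice with impermeant biotin, quench, lyse and capture with excess NeutrAvidin. Leaky cells could add internal channel, while clusters could be lost in the pellet. Neither should dominate with healthy cells and good solubilisation, which we check by blotting the pull-down for a cytosolic protein and the pellet for channel. We then calculate surface over total ASIC1a and score clustering in co-expressing cells, remembering that permeabilised staining includes internal clusters.

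The plan is sound. If wild-type PICK1 changes surface levels or clustering and an equally expressed mutant fails to, we conclude that this effect requires lipid binding, which is the likeliest outcome. A mutant shifting surface levels the opposite way suggests dominant-negative action. Matching effects suggest that normal lipid binding is dispensable, while no wild-type effect leaves the question unanswered.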